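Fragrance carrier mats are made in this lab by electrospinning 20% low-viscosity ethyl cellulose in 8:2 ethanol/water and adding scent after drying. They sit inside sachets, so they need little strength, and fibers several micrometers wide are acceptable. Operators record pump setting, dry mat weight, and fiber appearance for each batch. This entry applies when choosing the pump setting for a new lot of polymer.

1. Spin downward onto a grounded collector in a fume hood, because ethanol release is heavy.
2. Test 1, 10, 30, 60, 100, and 150 mL/h. Stopping when the jet falters near 10 would hide its recovery at 100–150.
3. Keep running when the cone withdraws into the needle, because this accompanies steady production of porous fibers that are more uniform than slowly spun ones.
4. Adopt the highest rate that repeatedly gives a steady jet and separate, bead-free fibers under electron microscopy, since the window may shift between lots and rigs.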